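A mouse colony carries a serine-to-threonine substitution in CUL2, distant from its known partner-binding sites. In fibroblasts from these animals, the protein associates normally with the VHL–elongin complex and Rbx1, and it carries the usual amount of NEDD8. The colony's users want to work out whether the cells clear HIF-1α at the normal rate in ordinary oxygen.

Below saturation, ligase-driven removal is roughly k × L × S/K, where k describes ubiquitin transfer, L assembled ligase, S substrate and K its dissociation constant. These blots address L and partly k. Sparse evidence suggests that even mild, remote substitutions can raise K.

Bound substrate per VHL approximates S/K. Therefore, equalize S by brief proteasome inhibition and compare HIF-1α per immunoprecipitated VHL with each cullin equally expressed.

If removal is already negligible, lowering L changes nothing. Before declaring neutrality, deplete CUL2 and VHL separately and confirm that HIF-1α rises as in wild-type fibroblasts.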